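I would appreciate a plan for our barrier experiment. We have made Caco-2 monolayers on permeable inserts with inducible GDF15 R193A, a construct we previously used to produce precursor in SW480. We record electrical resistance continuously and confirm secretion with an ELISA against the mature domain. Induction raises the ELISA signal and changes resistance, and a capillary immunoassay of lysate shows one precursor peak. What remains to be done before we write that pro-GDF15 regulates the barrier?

The essential job is to separate the secreted forms by size. R193A resists processing in SW480, but it still yields mature-sized protein in Caco-2. Your ELISA may count both forms, and lysates contain almost entirely precursor even with wild type, so neither validates the mutant.

1. Scan the entire precursor for two arginines separated by two residues. These motifs are only candidates, because folding may bury them. GDF15 has one within its mature domain, at residues 209–212.

2. Predict product masses at 0.11 kDa per residue, plus tags and glycans, and check that your epitope survives. The second cut would remove just 16 residues, under 2 kDa, so its product could pass for normal mature protein.

3. Express empty vector, wild type and R193A in both Caco-2 and SW480. Use a C-terminal tag to distinguish your protein from endogenous GDF15.

4. Collect conditioned medium, from both sides of the inserts, and run reducing blots. Expect precursor at about 35–40 kDa and mature-sized protein at about 12–15 kDa. These sizes do not apply to unreduced dimers.

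5. Calculate the processed fraction as mature / (mature + precursor), comparing mutant with wild type within each line. Precursor held in the matrix can inflate this value.

6. If mature protein persists, apply convertase and metalloproteinase inhibitors separately. Mutate the second motif as well and confirm that the double mutant is secreted, or identify the small product's N-terminus.

7. Repeat the resistance recordings with a construct or barrier-forming line in which mature protein is negligible. Only then can you credit the precursor alone.

The evidence for this escape is limited to immunoblots, the protease is unknown, and use of the second motif is untested. Measure the ratio in your own monolayers. For now, either form could be changing the resistance.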